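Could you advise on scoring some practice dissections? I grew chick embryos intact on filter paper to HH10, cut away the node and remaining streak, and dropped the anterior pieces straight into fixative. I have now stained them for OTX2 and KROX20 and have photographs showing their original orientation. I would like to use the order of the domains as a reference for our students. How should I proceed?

These patterns formed while your embryos were intact. False reversals arise when a neural plate split by node and streak removal keeps growing under loose confinement, so that its halves collide and protrude backwards into the gap. Your pieces went straight into fixative and had no time to move, so there is no need for edge closure or a burn barrier. Align each with its photograph, set aside damaged specimens and score the order directly. Expect OTX2 in the forebrain and midbrain, ahead of KROX20 in the hindbrain.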